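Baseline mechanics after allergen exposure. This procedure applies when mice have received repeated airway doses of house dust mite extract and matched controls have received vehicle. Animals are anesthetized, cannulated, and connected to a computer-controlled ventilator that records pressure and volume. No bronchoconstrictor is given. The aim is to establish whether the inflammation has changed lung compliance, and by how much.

1. Designate full-range compliance from degassed lungs as the main endpoint. It typically drops about 35%, against roughly 3% for oscillometry and 6% for partial pressure–volume loops.
2. Schedule measurements within three days of the last dose, because about half the deficit is gone by day ten.
3. Collect any smaller maneuvers first, because mice do not survive degassing.
4. Maintain deep anesthesia, supply 100% oxygen for about five minutes, and close the airway for another five. Absorbing the gas gives all lungs a common starting volume, which probably explains the sensitivity.
5. Raise pressure slowly to 40 cmH₂O and lower it to −10, so the curve spans total lung capacity to residual volume.
6. Inspect for leaks and incomplete degassing, since both distort volumes.
7. Divide volume change by pressure change over a fixed deflation window, around 3–7 cmH₂O, so animals are comparable.
8. State the maneuver with every result, because a null from smaller maneuvers does not demonstrate normal compliance.
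9. Pilot other strains or males, since these expectations rest on limited evidence in BALB/c females.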